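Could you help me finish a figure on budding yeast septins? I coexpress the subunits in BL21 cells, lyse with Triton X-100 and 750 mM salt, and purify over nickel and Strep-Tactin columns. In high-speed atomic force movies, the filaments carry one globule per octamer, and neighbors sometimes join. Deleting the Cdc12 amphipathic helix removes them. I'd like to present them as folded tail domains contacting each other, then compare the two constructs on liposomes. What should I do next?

First find out whether those globules contain lipid. Joining is what lipid clusters would do, and a membrane-binding helix could keep hold of E. coli lipid even through your detergent, salt and two columns. Its cargo would appear at the octamer repeat and be lost in your mutant. For septins, this idea rests on imaging and deletions, so you need your own chemistry, validated on your complexes.

Start with the movies you have, provided no lipid was added. See whether joined globules spread into sheets about 4–5 nm high. Multiply the tail mass in kDa by 1.2 to get its volume in nm³, and compare that with the globules after accounting for the tip.

Next comes the essential experiment. Extract wild type, mutant and plain buffer with chloroform and methanol. Have your mass spectrometry facility search for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, and also Triton, which might form globules itself.

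Quantify phosphorus in the washed organic layer only, as septins carry guanine nucleotide. Include a known lipid spike for recovery and standards for the detection limit. Divide moles of phospholipid by moles of octamer to obtain r.

If you find lipid, put tagged protein back on resin and wash with CHAPS before any cleavage. Dialyze out the CHAPS, repeat the measurement of r, and verify that the octamers are whole. Film them again, with and without lipid added back. Globules that go away and then return would make a strong case for lipid.

Hold the liposome comparison until both constructs have similarly low r, preferably less than one lipid per binding site. Run washed and unwashed samples, because nobody should assume either that the cargo affects affinity or that it is harmless.

For now, write "putative co-purified lipid clusters" in the legend. Your domain interpretation becomes the better one if sensitive assays come back empty and individual globules keep a tail-sized volume.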